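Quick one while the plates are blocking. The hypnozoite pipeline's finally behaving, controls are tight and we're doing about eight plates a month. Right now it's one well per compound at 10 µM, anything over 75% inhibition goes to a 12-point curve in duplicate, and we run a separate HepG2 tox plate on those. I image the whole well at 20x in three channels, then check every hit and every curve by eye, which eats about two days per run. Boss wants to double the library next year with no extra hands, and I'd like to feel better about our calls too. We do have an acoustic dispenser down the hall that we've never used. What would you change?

I'd tackle the two days of checking first, since that's what won't survive doubling.

1. Have the pipeline produce a gallery for each hit, with parasite crops, a whole-well thumbnail and vehicle examples. Review those, and only open curves flagged for poor fit, disagreeing replicates or cell loss. Check the rules against a few runs you've already scored.
2. Count hepatocyte nuclei in every well from your existing DNA channel, flagging losses of about 20% or more. That measures toxicity in the relevant cells, which HepG2 predicts poorly, so that plate can wait for confirmed compounds.
3. Retest everything above roughly 50% inhibition in duplicate at 10 and 1 µM before committing to curves. Single wells near a 75% cutoff easily land on the wrong side. Retest toxic wells at 1 and 0.1 µM whatever their parasite counts, since damaged hepatocytes may fail to clear dead parasites, hiding activity. Most will be simply toxic, so advance only those that inhibit without nuclei loss.
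4. Cut curves to eight threefold steps in duplicate, and spend the savings repeating the best on another parasite batch. Where counts rebound at toxic doses, plot those points but leave them out of the fit.
5. Use the acoustic dispenser to make sealed, ready-to-dilute plates for every dosing day. For reference, 50 nL of 10 mM stock in 50 µL gives 10 µM at 0.1% DMSO. Backfill DMSO on curves and compare one run with your current method.

If microscope time becomes limiting, try 10x on one plate and check that it still finds the smallest forms. Keep reviewing a blinded handful of negatives each run, because checking only hits never shows what you're missing.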